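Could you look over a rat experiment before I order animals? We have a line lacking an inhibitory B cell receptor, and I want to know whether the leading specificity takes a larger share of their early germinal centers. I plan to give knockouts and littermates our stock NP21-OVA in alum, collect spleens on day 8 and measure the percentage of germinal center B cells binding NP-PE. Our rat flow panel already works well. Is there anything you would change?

A specificity can only gain share if its rivals have some to lose. With 21 NP groups per OVA, avidity is likely to leave almost no OVA binders, so the genotypes could look identical even if the receptor matters.

Lower the density first. Couple NP-OSu to OVA at about 1:1, 5:1 and 10:1, clear the precipitate, dialyze, and estimate loading as (A430/4230)/(A280/30590). In mice, about 3 NP per OVA favors OVA binders, while about 9 favors NP binders and leaves plenty of competitors. That guidance rests on limited mouse work, so pilot each batch in wild-type rats. Keep two conjugates with opposite winners and both populations easily measurable.

Immunize both genotypes with each. Stain germinal center cells with NP-PE and fresh OVA tetramer, in separate tubes if both carry PE. For every rat, divide the frequency of the wild-type winner by that of its rival. Report both frequencies, their sum and germinal center size too.

If the receptor restrains dominance, knockouts should lean further toward OVA with one conjugate and toward NP with the other. A gain for NP with both suggests a repertoire or antigen-specific effect.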